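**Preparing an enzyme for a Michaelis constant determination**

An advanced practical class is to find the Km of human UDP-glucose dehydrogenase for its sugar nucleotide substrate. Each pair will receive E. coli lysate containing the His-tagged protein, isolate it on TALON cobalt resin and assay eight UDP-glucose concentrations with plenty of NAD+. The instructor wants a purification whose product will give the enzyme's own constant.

The protocol needs a borate wash. Bacterially produced human enzyme holds on to UDP-4-keto-xylose through salt washes and gel filtration, however pure it looks. This inhibitor delays the reaction's start and competes with UDP-glucose, roughly doubling the apparent Km. Following the ordinary washes, flush the resin with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until absorbance at 260 nm peaks and returns to baseline. Keep glycerol out, because it complexes borate and lowers the pH. Activity is preserved, so have every pair complete this step before eluting, dialyzing and assaying.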